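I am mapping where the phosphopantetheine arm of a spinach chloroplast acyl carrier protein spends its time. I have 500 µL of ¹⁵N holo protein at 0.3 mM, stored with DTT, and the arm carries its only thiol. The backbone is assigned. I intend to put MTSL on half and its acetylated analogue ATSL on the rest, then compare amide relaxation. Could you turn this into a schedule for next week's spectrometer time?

Put MTSL on the whole batch, and make your diamagnetic reference afterwards by reducing that same sample with ascorbate. This changes the label by only one hydrogen atom. ATSL's different head group can restrict a flexible arm and create two long-lived states, doubling the peaks you most need even though the mass shows one species. Using one component would inflate intensity ratios roughly twofold and overestimate distances. The evidence comes from one protein, so check your own reference as below.

1. Record a holo ¹H-¹⁵N HSQC.
2. Remove the DTT. Incubate with tenfold excess MTSL for 16 hours at 20 °C, remove free label by size exclusion, and confirm the mass.
3. Collect all paramagnetic data, including amide proton R₂ rates. Try delays of 0, 8, 16 and 24 ms, adjusting to the decay.
4. Add fivefold excess ascorbic acid from a 200 mM stock, which is 3.75 µL if you still have 500 µL at 0.3 mM. Incubate for two hours at 25 °C. Do not substitute DTT or TCEP, which detach the label.
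5. Recheck the pH. Once bleached peaks have returned and stopped growing, repeat the measurements.
6. Overlay the reduced and holo spectra, count peaks, and calculate Δδ = √(0.5ΔδH² + 0.1ΔδN²). Look for single peaks within about 0.1 ppm of holo. Reject a doubled reference even without ZZ-exchange cross-peaks, since very slow exchange produces none.
7. Calculate Γ₂ = R₂(paramagnetic) − R₂(reduced). Bleaching indicates only transient approach within roughly 10 Å, and even a free arm can broaden amides within about 12 Å of its serine.

If you suspect docking, label the arm's two amides by co-expression with a phosphopantetheinyl transferase and compare their ¹⁵N relaxation with holo. Keep ATSL as a fallback, subject to the same checks, in case your protein cannot tolerate ascorbate.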